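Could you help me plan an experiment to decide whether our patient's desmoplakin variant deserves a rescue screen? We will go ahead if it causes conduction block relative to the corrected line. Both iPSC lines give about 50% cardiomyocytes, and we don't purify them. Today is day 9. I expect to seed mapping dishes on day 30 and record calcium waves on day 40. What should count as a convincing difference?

First, bring the seeding forward to day 15, provided both lines show coordinated beating. Days 12-18 are acceptable. Past about day 20, unpurified cardiomyocytes tend to reassemble as poorly connected clusters, producing the very block you are looking for. That could mimic a phenotype or bury a real one by spoiling both lines.

Lift both at the same age with about 5 minutes of TrypLE at 37°C, and plate on Matrigel in RPMI/B27 plus 10 µM Y-27632. Leave them there until day 40, which covers the minimum 10-day recovery. Save undissociated wells of each line.

Your corrected sheets should follow 60 and 100 bpm beat for beat, with continuous wavefronts, and resemble their undissociated controls in velocity and maximum capture rate. Good connexin 43 staining cannot substitute for this. If they pass, and variant sheets repeatedly show block across independent differentiations, start the screen.

The timing evidence comes from a single laboratory, so use spare wells to try days 14, 18 and 24, mapping them all on day 40.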